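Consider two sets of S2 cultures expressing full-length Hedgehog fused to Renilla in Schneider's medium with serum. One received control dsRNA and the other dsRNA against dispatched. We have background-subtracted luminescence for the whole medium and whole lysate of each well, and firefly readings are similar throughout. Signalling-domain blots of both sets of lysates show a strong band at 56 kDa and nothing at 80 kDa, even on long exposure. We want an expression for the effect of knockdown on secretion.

Calculate R = medium activity/lysate activity, then divide the knockdown R by the control R.

To see why, let S be secreted protein, M mature cellular protein and P precursor. With equal brightness, R = S/(M + P) = f × S/M, where f = M/(M + P). When overexpression outruns the cholesterol available for self-cleavage, P accumulates and depresses R, which calls for supplementation. Here both blots show only the processed fusion, so f is effectively one and R = S/M. The ordinary ratio stands, with no extra cholesterol or correction needed.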